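A leaky lipid-polymer membrane seems to convict the polymer. Yet in nanopore recording the fault can lie with the support's pretreatment. A silicone oil mixture that suits pure lipid lets the blend leak, possibly by disturbing its seal.

Similarly, gentle trimming of sequencing reads suits two programs that assemble them into genes, but makes a third miss many, probably through leftover errors. In each case, common preparation disadvantages one candidate.

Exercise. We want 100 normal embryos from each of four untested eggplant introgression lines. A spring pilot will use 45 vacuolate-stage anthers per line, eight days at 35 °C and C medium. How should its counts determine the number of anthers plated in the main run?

Solution. The estimates all rest on one treatment of different materials, so any that it suits badly will be undervalued. Read lines for membranes and medium for oil. A line giving only callus would appear to need limitless anthers.

Change the pilot before doing the arithmetic. Genotypes that merely callus on C can form embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. The reason is unknown and the evidence narrow, so run both media, with three replicates of 15 anthers per line on each. Then divide 100 by normal embryos per plated anther on each line's better medium. A yield of 0.5 would call for 200 anthers, and 0.2 for 500.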